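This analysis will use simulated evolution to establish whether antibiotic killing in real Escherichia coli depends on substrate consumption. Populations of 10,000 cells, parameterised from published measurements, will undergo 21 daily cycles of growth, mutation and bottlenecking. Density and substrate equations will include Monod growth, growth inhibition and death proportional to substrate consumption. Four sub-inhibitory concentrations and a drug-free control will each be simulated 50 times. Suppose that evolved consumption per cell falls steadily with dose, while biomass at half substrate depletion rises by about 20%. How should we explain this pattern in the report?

My main concern is that the dependence you want to establish is already written into the death equation. A simulated cell that consumes less is killed less by definition, and that advantage grows with dose. Mutation and selection will then tend to lower consumption whether or not real E. coli behave this way. For this to be a minor concern, the pattern would have to survive removal of the link, which your design never tests.

The drug-free control does not cancel the assumption, because removing the drug also switches off the consumption-dependent death term. Treated populations therefore differ from controls in both antibiotic exposure and an imposed penalty on consumption. Published parameters make the magnitudes plausible, but do not validate the equation's form.

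The biomass result is probably not independent support either. At half depletion, every population has used the same amount of substrate, so roughly 17% less consumption per unit of surviving biomass gives 20% more biomass. Both readouts may describe the same change.

I would write: "In a model that assumes killing is proportional to substrate consumption, antibiotic exposure selects for lower consumption and about 20% more biomass at half depletion." Present this as a conditional prediction, since it cannot establish how real cells die. Rerun the model with consumption-independent and growth-dependent killing, matched for overall mortality, to see whether the pattern is distinctive. The biological claim then needs measured kill rates in cultures whose consumption is varied separately from growth rate.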